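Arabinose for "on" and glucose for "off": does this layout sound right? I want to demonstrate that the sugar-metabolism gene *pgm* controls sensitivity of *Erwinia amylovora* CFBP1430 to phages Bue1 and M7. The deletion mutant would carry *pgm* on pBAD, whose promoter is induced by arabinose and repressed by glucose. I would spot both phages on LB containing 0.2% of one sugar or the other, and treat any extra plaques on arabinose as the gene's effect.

**Best answer:** Both sugars affect this mutant without the gene. On LB, 0.2% arabinose restores its infection by Bue1, while glucose blocks its infection by M7. Your layout could make either phage look dependent on *pgm* expression even if the plasmid did nothing. A wild-type lawn would not expose the Bue1 rescue, because it is sensitive anyway.

The essential addition is the mutant carrying empty pBAD. Plate it, the complemented mutant and wild type on plain LB and on LB with arabinose, using the same stock and dose. If you keep glucose, test it on the mutant without the gene too. Spot dilutions of both phages and score them separately.

Then compare the two mutant strains within each medium. On arabinose, only a titer above the empty vector's belongs to *pgm*. Bue1 rescue on plain LB also counts if the empty vector stays resistant. Where arabinose leaves the strains indistinguishable, that comparison tells you nothing about the gene, so try the native promoter or a non-sugar inducer next.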